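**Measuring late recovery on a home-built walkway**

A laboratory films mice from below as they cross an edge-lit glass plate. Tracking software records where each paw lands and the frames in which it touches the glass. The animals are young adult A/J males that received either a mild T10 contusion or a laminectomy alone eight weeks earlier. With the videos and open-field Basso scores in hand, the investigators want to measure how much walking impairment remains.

Step order and paw placement are poor choices here because healthy A/J mice already look impaired on both. Their regularity index can sit near 50%, so mild injury may add little that is detectable. This gait belongs to the strain, and changing the camera does not remove it.

Instead, classify every frame by the paws in contact. At a constant frame rate, calculate:

Support (%) = 100 × frames with a given paw combination / frames analyzed.

Make girdle support, meaning only both forepaws or only both hindpaws, the primary outcome. Make four-paw support secondary. These can reveal redistributed weight even when stepping is irregular.

Average at least three uninterrupted crossings per mouse, and compare injured animals with concurrent A/J shams using two-sided tests. Repeat with speed as a covariate, since slow walking increases multi-paw contact. If Basso scores remain depressed while gait appears unchanged, suspect an insensitive measure.

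The evidence for this ranking is narrow and comes from CatWalk recordings, so confirm it with a sham and injured pilot on your own apparatus.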